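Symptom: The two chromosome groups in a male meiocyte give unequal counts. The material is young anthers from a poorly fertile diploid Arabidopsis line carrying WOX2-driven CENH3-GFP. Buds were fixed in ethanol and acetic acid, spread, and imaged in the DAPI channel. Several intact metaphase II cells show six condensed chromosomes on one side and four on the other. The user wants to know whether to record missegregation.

Live meiocytes and young spores carry a green autofluorescent dot that mimics a centromere, which is why GFP counts must wait for late uninucleate microspores. These counts come from DAPI-stained chromosome bodies, so that dot does not contribute. Record the cells as missegregation, since six plus four accounts for all ten chromosomes. Score intact, well-separated figures as usual and report the unbalanced fraction. Counting results can differ between labs, so check that wild-type spreads prepared alongside give five and five.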